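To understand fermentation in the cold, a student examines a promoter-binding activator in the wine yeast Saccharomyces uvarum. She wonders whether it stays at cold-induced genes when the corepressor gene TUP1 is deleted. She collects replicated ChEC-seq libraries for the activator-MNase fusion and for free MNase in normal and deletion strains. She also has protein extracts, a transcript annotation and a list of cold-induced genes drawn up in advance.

**Question 1. Why might dividing by each strain's free MNase give the wrong answer, and how can she tell?**

The control is itself a gene product acting on chromatin, so the deletion can change both its amount and its cutting. Equal sequencing depth does not correct the resulting redistribution of reads. When only the control rises k-fold at promoters, log2 enrichment drops by log2(k), and an activator that stayed put seems to leave. She should compare fusion and free-MNase levels on westerns and lay the scaled control tracks over each other. If either comparison shows a genotype difference, she should normalize inside each library.

**Question 2. What should she then calculate?**

She needs accessible, unbound DNA exposed to the same enzyme dose, which transcription end sites can supply. For each gene, she sums the 500 bp upstream of the transcription start, according to strand, as U, and the 500 bp centered on the end site as T. She expresses both in counts per million, averages matching replicates, and drops genes whose T is too small for reproducible ratios.

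Each strain gets E = log2(U/T), and the change is D = E(deletion) − E(normal). A Wilcoxon rank-sum test compares E between genotypes over her list. Free MNase gets its own E, shown beside the fusion and never used as a correction. Finally, she repeats everything without end windows that overlap a neighboring bound promoter.

**Question 3. When can she believe the result?**

Free MNase should score low and similarly in both strains, while the normal strain's fusion scores distinctly higher. An equally large shift in the control prevents attributing D to binding. The ratio is invalid if the activator binds gene ends or the deletion selectively changes their accessibility.

Even a valid ratio reports only enrichment over background. Subtle changes and losses of weakly cutting fusions may escape it, and lower signal from a scarcer fusion is inconclusive. Because the approach has had little testing, she should avoid single-gene calls and verify the finding by ChIP, or by rapidly depleting Tup1 while fusion levels hold steady.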